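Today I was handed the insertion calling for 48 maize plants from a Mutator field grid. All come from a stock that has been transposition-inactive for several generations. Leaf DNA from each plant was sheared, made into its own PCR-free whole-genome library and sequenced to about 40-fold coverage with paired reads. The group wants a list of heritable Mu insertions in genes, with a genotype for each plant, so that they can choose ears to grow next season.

If I hurried and accepted every small, one-sided cluster of Mu reads, I would fill this list with chimeras and misplaced repeats. I need to decide what a real insertion should look like here.

Faint or one-ended sites deserve acceptance when libraries are amplified outward from the transposon. There, junction-specific efficiency compounds over dozens of cycles, and agreement between independently sampled row and column pools has to carry the call. These libraries are PCR-free shotgun preparations of single plants. Nothing has compounded, so read support should track copy number.

I will therefore use the standard criteria. I will collect split reads and discordant pairs, require both junctions, and look for the nine-base target duplication. At 40-fold coverage, a heterozygous insertion chromosome is covered about 20-fold, ample for seeing both ends in mappable sequence. I will call heterozygotes where roughly half the informative reads at each junction support the insertion, and homozygotes where empty-site reads are essentially absent. Repetitive flanks get flagged for inspection, and the chosen alleles get routine progeny genotyping.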